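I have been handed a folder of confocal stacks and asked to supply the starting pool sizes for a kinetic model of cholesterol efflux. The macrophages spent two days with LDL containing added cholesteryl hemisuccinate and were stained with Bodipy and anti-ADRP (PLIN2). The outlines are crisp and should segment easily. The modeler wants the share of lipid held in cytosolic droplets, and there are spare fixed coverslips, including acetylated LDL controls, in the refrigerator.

ADRP can encircle apparently endolysosomal lipid after this treatment, so counting outlines could badly inflate my droplet pool. I need to test those very structures for a lysosomal membrane. I will costain the spares for LAMP-2, ADRP and Bodipy, then inspect single-slice profiles with a threshold that leaves control droplets negative. LAMP-2 peaks flanking lipid mean an endolysosome. Only ADRP-positive volume without that ring, divided by total Bodipy volume per cell, becomes my droplet share. Other labs get mixed results, so I must see what holds in our cells.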